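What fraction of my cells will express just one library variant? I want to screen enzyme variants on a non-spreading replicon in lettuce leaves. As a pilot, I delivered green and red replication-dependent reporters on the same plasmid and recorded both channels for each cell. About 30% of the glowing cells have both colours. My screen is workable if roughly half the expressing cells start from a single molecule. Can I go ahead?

You can't tell yet. The fraction you want is λ/(exp(λ) − 1), where λ is the mean founder number, and 30% doubles does not fix λ.

The usual conversion, 4 artanh(0.30), gives about 1.2, which implies that half your expressing cells have one founder. But it assumes that the colours found equally often, and linking them only ensures that they arrive equally often. If the minority colour supplies a fifth of founders, the same doubles imply λ near 2, and only about 30% have one founder. At a tenth, only about 10% do. Your apparent pass is the best case.

Split each leaf's records into green-only (G), red-only (R) and both (B). Compute λ = ln(1 + B/R) + ln(1 + B/G). The first term divided by λ is your green share. Put λ into the single-founder formula, and bootstrap whole leaves through the entire calculation before deciding.

This assumes independent Poisson founding, and that your library behaves like the reporters, so repeat the pilot with separate plasmids at your screening dose.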